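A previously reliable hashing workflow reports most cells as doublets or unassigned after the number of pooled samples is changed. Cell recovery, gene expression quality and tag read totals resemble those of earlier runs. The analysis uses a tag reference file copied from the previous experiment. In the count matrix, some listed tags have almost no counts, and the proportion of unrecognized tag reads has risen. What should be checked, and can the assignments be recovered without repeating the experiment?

The copied tag reference probably no longer matches the tags used, and the assignments should be recoverable from the existing FASTQs. Omitted tags go unrecognized, while unused tags give the classifier only noise to threshold, creating false doublets.

Compare the reference with the bench record and supplier's sequences, including the read pattern and sample mapping. Then tally the commonest unrecognized barcodes, which should match the missing tags. Correct the file, recount and demultiplex using only the tags actually present, with any cluster number updated accordingly. Deleting empty rows alone won't restore uncounted tags.

Each tag should then show a distinct positive population of about the expected size. If a sample was never labeled or two shared a tag, genotype demultiplexing can rescue them, provided they are genetically distinct.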